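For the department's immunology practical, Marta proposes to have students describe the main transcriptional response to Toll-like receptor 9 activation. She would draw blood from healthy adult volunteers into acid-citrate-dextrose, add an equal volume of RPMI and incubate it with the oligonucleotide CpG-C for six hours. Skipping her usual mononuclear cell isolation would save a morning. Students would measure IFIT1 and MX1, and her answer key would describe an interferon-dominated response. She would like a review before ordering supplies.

The answer key assumes that blood behaves like isolated mononuclear cells. CpG-C induces interferon genes in those cells, but in Marta's blood setup it induces mainly inflammatory genes, with no evident interferon signature. Her panel would miss that response.

Because labs report differing outcomes, she should rehearse with two donors, testing three doses in blood and matched cells beside medium and R848 controls. She should add the inflammatory gene IL1B, exclude endotoxin, and count twofold over medium as induction.

Failure of R848 to raise IFIT1 and MX1 in blood means the assay needs fixing. If CpG-C raises them in blood, she can keep that dose. If it raises them nowhere, she should check reagent, dose and delivery.

"Does anyone actually know why blood would be different?" a teaching assistant asks.

The cause is unsettled. Plasma might change the oligonucleotide's shape or interactions, but citrate, a low effective dose or early sampling could also be responsible. Marta can decide without knowing. If only isolated cells give interferon with CpG-C, she should try the practical with the isolation step restored.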